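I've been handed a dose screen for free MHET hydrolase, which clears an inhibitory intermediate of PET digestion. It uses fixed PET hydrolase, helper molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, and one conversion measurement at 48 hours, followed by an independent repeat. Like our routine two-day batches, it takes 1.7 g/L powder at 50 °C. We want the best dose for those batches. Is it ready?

A single endpoint gives me pause, because an additive's costs and benefits can arrive at different times. This helper can slow depolymerization from the start, even at low doses, and repay that only when MHET would have piled up. Conversion can fall with dose at 24 hours despite purer product, then peak at a middle dose near 48. Labs disagree on this, so each pair needs its own check.

To mislead me, however, the screen would have to stop at a different stage from the real batches. Both last two days, at the same loading and temperature. Any early penalty is already counted in the number I care about, and the zero-dose tube checks whether the helper pays at all. I'll run it as written and adopt the ratio with the highest conversion, provided the repeat agrees.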